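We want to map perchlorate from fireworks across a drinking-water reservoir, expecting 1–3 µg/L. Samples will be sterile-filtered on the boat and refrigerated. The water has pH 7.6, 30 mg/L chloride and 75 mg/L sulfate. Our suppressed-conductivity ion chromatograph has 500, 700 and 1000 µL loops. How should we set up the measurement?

Best answer. People usually worry about microbes consuming perchlorate in storage, but your sterile filtration covers that. I'd look at how enormously your target is outnumbered. Whatever enters an assay alongside a trace substance can mask it, much as inhibitors extracted from cat faeces hide parasite DNA from PCR.

For you, major anions can leave a tail that distorts the perchlorate peak, making the plume look weaker and smaller. Against reagent-water standards, large injections can read 30–50% low near 1 µg/L. Bigger loops and lower levels fare worst, though results vary among labs, so check yours.

Spike similar perchlorate-free water at 1 and 5 µg/L and compare it with equal clean standards on all three loops. Pick one that gives enough sensitivity and 85–115% recovery. If none does, calibrate in that matching water, and confirm the plume's faint edge by mass spectrometry.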